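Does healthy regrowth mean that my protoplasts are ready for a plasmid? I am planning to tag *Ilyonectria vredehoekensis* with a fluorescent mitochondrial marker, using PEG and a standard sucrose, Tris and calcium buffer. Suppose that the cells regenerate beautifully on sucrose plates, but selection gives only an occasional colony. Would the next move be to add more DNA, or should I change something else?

A resistant colony needs a protoplast to survive PEG, take up DNA and regrow, and your regeneration plates test only the last of these. This species regenerates best on sucrose but scarcely transforms in 200 g/L sucrose or sorbitol. Mannitol at that weight gives around 10–40 transformants per 10 µg of plasmid.

Its lead over sorbitol most likely reflects the sugar itself rather than osmotic strength, given their equal molarity. Where it acts is less clear: it could shield cells during PEG treatment, benefit from matching a mannitol recovery medium, or help by partly crystallizing in cold PEG. Sucrose may simply fall short through having about half the molarity.

Combine 200 g mannitol, 7.352 g CaCl₂·2H₂O and 50 mL of 1 M Tris-Cl (pH 8.0) in a final litre. Suspend your protoplasts in this, and use it to make 40% PEG4000, as 20% and 60% both largely fail. Recover in medium with 220 g/L mannitol. Switch both solutions to mannitol before spending more DNA.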